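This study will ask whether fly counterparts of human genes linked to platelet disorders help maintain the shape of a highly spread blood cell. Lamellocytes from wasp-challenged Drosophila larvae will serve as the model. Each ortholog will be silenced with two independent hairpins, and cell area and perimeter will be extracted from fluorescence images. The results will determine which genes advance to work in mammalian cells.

A conventional design would pair atilla-Gal4 with a WAVE or Arp2/3 control. However, that driver is late and comparatively weak, and those knockdowns leave lamellocyte shape normal. We will instead use Tep4-Gal4, a progenitor driver that also expresses more strongly in lamellocytes.

Batches will qualify for analysis only if frl, Rac2 or Cdc42 RNAi lowers circularity (4π × area / perimeter²) relative to luciferase RNAi. Because efficiency is unverified for our targets, negative results will remain provisional until staining shows protein lost from lamellocytes and preserved in surrounding plasmatocytes.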